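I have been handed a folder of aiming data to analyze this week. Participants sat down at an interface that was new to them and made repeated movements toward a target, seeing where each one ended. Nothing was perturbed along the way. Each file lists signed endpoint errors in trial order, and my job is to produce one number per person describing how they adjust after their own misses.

What would that number measure? At first these people were discovering the mapping, and those big, one-sided errors would control my fit. I would be measuring acquisition, so I need their settled trials.

For each person, I'll compute a robust mean of the last ten errors, extend backward one trial at a time to the start, and keep the stretch with the tightest 95% confidence interval. If it plots flat around zero, I'll robustly fit e[t+1] − e[t] = b0 + b1·e[t] there and report −b1. This rule rests mainly on simulations, so I'll check that a later start agrees.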